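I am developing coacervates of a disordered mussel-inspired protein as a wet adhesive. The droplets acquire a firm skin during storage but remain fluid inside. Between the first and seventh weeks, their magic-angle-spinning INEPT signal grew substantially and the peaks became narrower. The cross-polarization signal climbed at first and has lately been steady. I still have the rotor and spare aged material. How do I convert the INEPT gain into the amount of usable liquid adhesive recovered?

You may not have recovered any. Protein inside a solid skin can give stronger, narrower INEPT peaks with age, probably because it tumbles faster and loses less signal during transfer. That gain can outweigh a shrinking liquid population and continue after cross-polarization levels off.

First, measure proton and carbon transverse relaxation times, T2H and T2C, on the old rotor and a matched fresh preparation. Multiply each INEPT integral by exp(tH/T2H + tC/T2C), where tH and tC are the respective total transfer delays, and normalize for protein loaded. Only a corrected increase clearly beyond the roughly 10% session uncertainty would suggest more mobile protein.

Next, examine your spare material. Confirm that droplets remain, and compare fresh and aged supernatants on a gel. Fragments would point to cleavage, and a heavier intact band would point to dissolution.

Finally, model the rigid and mobile signals separately, remembering that even hours-old material may contain solid. Not every laboratory sees this behavior, so rely on these checks to decide whether it applies to your adhesive.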